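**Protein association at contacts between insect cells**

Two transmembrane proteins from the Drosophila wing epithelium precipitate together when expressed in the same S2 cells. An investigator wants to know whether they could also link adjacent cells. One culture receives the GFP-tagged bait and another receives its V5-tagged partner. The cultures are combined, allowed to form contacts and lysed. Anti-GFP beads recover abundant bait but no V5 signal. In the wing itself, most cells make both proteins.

These cultures omit an arrangement found in the wing, where bait and partner share a membrane while facing more partner next door. A bait that captures a neighbour's protein only in that arrangement will test negative however often the experiment is repeated.

Restore it by transfecting the bait cells with an HA-tagged partner as well, using a cytoplasmic tag that leaves binding motifs intact. Culture them with the V5 cells, alongside the original pairing, at similar bait and V5 levels. Precipitate GFP and calculate V5 signal divided by recovered bait. Because the bait cells never receive the V5 construct, V5 identifies the neighbour's contribution. HA recovery cannot answer the question.

The ratio must exceed those obtained with empty-vector neighbours and with populations lysed separately and then pooled. A co-culture lacking bait should be clean.

V5 recovery that depends on the HA copy supports an intercellular complex requiring partner on both sides, although that copy might merely form a bridge. How often proteins behave this way is unknown, so test both pairings.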